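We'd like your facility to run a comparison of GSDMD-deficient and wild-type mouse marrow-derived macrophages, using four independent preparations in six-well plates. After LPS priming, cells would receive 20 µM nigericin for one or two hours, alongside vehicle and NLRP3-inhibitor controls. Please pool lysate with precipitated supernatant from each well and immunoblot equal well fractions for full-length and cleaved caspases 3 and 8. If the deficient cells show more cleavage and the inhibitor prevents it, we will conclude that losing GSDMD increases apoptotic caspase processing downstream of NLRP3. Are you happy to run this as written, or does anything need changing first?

Where will the caspases be after nigericin? Wild-type cells should undergo pyroptosis quickly and spill much of their contents into the medium. Deficient cells should stay intact longer and retain theirs. A blot of lysate alone could therefore invent a difference. You pool lysate and supernatant, so I count both compartments.

Could anything escape that pool? Dying cells detach, and apoptotic cells shed fragments. They are retained if I precipitate the whole medium without discarding a pellet first. Precipitation is imperfect, and losses would fall more on the wild type. But routine methods recover proteins of this size reasonably well, and the full-length bands should help reveal a gross loss. Stimulating in the usual serum-free medium keeps albumin from overloading the lanes.

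Does loading favour one genotype? It could if I adjusted to protein left in surviving cells. Equal well fractions avoid that, given equal seeding.

Is the timing suitable? I expect so. ASC specks can recruit caspase 8, which then processes caspase 3, and one to two hours should capture that. Could nigericin trigger cleavage through general ionic stress? Possibly, but that should persist with the NLRP3 inhibitor. The vehicle wells cover priming and baseline death.

What if wild-type cells just die before they can process much caspase? That may well be the mechanism. Does it defeat your conclusion? No. You claim that losing GSDMD increases processing downstream of NLRP3, which holds even if the cause is longer survival. You are not claiming that GSDMD directly inhibits these enzymes. Four independent preparations should show whether a clear difference repeats.

I see no likely artefact that the design leaves open, and I am happy to run it as written.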